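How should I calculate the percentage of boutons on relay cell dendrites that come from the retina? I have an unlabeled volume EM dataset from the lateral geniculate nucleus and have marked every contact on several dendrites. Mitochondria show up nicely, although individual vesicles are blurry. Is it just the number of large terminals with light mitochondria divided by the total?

Check each candidate for incoming synapses and an interneuron parent before counting it as retinal. F2 boutons, the dendritic terminals of interneurons, reach the same sizes and can contain light mitochondria. With blurry vesicles, you cannot rely on flattening to expose them, so your ratio could run high.

1. Grade mitochondria through successive sections as pale, dark, ambiguous or absent. Ignore size, since many pale boutons are small.
2. Go over the full surface of every pale or ambiguous bouton. One that gives and receives synapses is F2.
3. Follow the others to their source. A dendrite bearing presynaptic sites means an interneuron, and an axon with uniformly pale mitochondria favors the retina. Leave unclear cases unresolved.
4. Report a putative retinal fraction of R/N to (R+U)/N, where R passed, U are unresolved and N includes every bouton, even those lacking mitochondria. This range covers classification uncertainty only.

Split the results by branch order and dendrite type, expecting the most trouble around triads. Experience varies across labs, so tally how many of your own pale boutons turn out to be F2.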